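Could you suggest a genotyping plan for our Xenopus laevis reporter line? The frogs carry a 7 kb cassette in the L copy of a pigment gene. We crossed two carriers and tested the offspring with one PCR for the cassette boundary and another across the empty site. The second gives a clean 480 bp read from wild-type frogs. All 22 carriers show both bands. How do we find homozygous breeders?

Primers that are specific while their true target is available can amplify a related locus once it is gone. In this allotetraploid, homozygotes may therefore give a same-sized band from the S copy, whatever your wild-type read showed.

Sequence the empty-site product from the two-band frogs themselves, and check bases that distinguish L from S. Pure S sequence marks a probable homozygote, which should lose the band with more selective primers. If all 22 retain intact L sequence, suspect an abnormal insertion, possibly a lethal rearrangement, and prefer another founder's line.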